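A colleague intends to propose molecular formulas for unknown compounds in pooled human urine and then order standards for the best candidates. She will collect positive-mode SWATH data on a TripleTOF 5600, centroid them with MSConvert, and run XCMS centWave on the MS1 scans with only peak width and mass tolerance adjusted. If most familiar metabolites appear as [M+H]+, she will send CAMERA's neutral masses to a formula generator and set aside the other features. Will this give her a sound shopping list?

The plan needs changing at peak picking, because every formula depends on a neutral mass. CAMERA derives that mass by pairing a protonated ion with an adduct or fragment. The default centWave prefilter, `c(3, 100)`, discards traces without three scans above an intensity of 100, and in these data it removes most such partners while leaving most protonated ions. Her check could pass while half or more of the detected compounds never reach the formula generator. In urine, about a quarter of known protonated ions go missing too.

Low abundance is the likely reason that partners fail, although conversion might instead alter the intensity scale. Either way, her peak width and tolerance adjustments won't rescue them. I recommend these changes.

1. Above all, disable the prefilter: `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. This improves annotation in urine on the 5600. She should budget for roughly 2.5 times the features, and can lower `snthresh` to recover more partners.

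2. Relax the correlation cutoff in `groupCorr`, since a recovered adduct helps only if it shares a group with its protonated ion. More compounds will be annotated, although no optimum is established.

3. Stop setting unpaired features aside. Even with the prefilter off, CAMERA misses or misassigns about a fifth of standards. She should carry lone ions forward as tentative [M+H]+, subtracting 1.0073 for a provisional mass. Running findMAIN or mzAdan on groups based only on retention time will supply more candidates.

4. Replace her acceptance check. For about ten known metabolites, including faint and early ones, she should count correct neutral masses and the raw-spectrum adducts and fragments that reach the feature table.

The effect on false discoveries is unsettled, so she should generate formulas from the unfiltered run and verify each shortlisted ion in the raw spectra before ordering.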